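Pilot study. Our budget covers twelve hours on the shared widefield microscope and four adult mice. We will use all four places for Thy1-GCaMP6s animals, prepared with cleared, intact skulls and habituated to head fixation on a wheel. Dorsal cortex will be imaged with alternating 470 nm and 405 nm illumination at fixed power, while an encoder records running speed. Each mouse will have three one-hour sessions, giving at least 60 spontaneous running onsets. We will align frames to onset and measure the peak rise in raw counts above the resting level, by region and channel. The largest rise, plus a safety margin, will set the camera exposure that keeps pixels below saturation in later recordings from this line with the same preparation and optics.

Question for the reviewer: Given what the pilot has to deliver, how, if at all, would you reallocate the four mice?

The pilot has to deliver one practical number, the headroom the camera needs above resting brightness in this line, through this skull preparation and these optics. A pixel saturates according to the total light reaching it, whatever produced that light, so raw counts are the right thing to measure.

The strongest reason to reallocate would be that running changes blood volume and oxygenation, which alter fluorescence independently of calcium. If the aim were to attribute the response to neurons, a mouse expressing a calcium-insensitive fluorophore could be valuable. Here, however, the vascular effects will also be present in the later recordings and belong in the measurement. A GFP animal would have a different resting brightness and no calcium response, so it would say little about how close a GCaMP6s animal comes to the ceiling. The same holds for a nontransgenic mouse, since autofluorescence is already included in the counts.

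The two wavelengths could also mislead if they were pooled or if one were used to correct the other, because the corrected signal is not what fills the sensor. The proposal keeps channels and regions separate, which avoids this. Bleaching should mostly lower brightness over a session, and so is unlikely to create a hidden saturation risk.

The remaining concern is that a later recording will be brighter than anything in the pilot. Expression and skull clarity vary between animals, and an occasional event may exceed the responses at running onset. Four mice cannot define that extreme precisely, but running recruits much of dorsal cortex, at least 60 onsets per mouse give a reasonable sample of large responses, and the plan already takes the largest rise and adds a margin. Variation between animals actually argues for the present allocation, since every place given to a control would remove a quarter of the relevant sample. Three one-hour sessions per mouse also use the twelve hours exactly.

I am confident that the design suits its purpose. Keep all four places for Thy1-GCaMP6s mice and proceed as proposed.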